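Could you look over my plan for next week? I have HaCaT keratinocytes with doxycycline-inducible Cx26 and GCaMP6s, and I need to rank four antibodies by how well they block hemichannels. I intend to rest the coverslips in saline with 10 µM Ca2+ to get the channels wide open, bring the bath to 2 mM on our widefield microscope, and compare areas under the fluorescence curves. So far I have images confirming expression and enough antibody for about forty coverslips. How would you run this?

Change the resting saline to 60 µM Ca2+ before you spend any antibody. Your 10 µM solution will open channels, but it may remove most of your signal.

When Ca2+ returns, these cells give a short spike within 20 seconds, then a broad wave peaking at 2–3 minutes. The wave supplies most of the area, and preincubation even at 20 µM can abolish it. You would then be ranking antibodies on the small remaining spike. The wave may be amplification by intracellular stores that drain during deprivation. That explanation is untested and the threshold is poorly established, so begin with a pilot.

1. Induce for about 24 hours, as uncontrolled expression of leaky channels kills cells. Use confluent coverslips, each only once.
2. Equilibrate for 15 minutes at room temperature. In the pilot, try 20, 60 and 100 µM Ca2+, with and without 100 µM flufenamic acid.
3. Image at one frame per second. Collect 20 seconds of baseline, raise Ca2+ to 2 mM, and continue for ten minutes.
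4. Add about 0.4 µM ionomycin. Its peak should clearly exceed both earlier peaks, showing that GCaMP6s was unsaturated.
5. Subtract each cell's baseline to get ΔF = F − F0, average across cells, and divide by the peak ionomycin ΔF. Integrate from Ca2+ addition until just before ionomycin.
6. Adopt the starting concentration that preserves the wave and best separates blocked from unblocked coverslips.
7. Test the antibodies at that concentration alongside untreated, uninduced and flufenamic acid controls.

If untreated controls lose the wave, check both the starting and final Ca2+ before blaming the channels. The final level must exceed roughly 0.5 mM. If an antibody pushes traces below baseline, the area no longer represents Ca2+ load, so verify its effect by dye uptake. Finally, use the areas for ranking, bearing in mind that half the area need not mean half the channel activity.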